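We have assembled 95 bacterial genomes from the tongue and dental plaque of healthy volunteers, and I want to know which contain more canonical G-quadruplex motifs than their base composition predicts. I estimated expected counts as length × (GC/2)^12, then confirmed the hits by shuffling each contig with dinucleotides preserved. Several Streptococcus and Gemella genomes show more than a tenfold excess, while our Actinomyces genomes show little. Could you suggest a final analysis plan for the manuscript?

Written up now, your ranking could mistake uneven guanine distribution for motif enrichment. Your strongest hits are low-GC organisms, whose motifs often fall in G-rich tracts running for a kilobase or longer. Those tracts produce motifs readily by chance, and both of your calculations average them away. Be prepared to lose most of the hits, including very large ones.

First, drop the formula. It tends to predict too few motifs at low GC and too many at high GC. Retain the contig shuffles as your baseline.

Second, and most importantly, randomize locally. Split contigs into non-overlapping 1-kb pieces, shuffle each with dinucleotides held constant, and put the pieces back in order. Base every enrichment claim on this null. Repeat at 200 bp for sensitivity, remembering that a motif's own guanines can mask real signal in so short a piece. One kilobase is a workable scale, though not demonstrably the best.

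Third, produce about 1,000 randomizations per null, counting both strands exactly as in the real genome. Compute p = (1 + randomizations equaling or exceeding the observed count)/(1 + total randomizations). Replace fold excesses, which are unstable at small expectations, with raw counts and log2((observed + 0.5)/(null mean + 0.5)).

Fourth, plot the density of runs of three or more guanines around motifs, leaving out the motifs themselves. Use 200-bp bins to 1 kb, scaled to the genome average. Raised flanks show where the baseline fails.

Fifth, collapse identical motif sequences to one occurrence and see whether the excess remains.

Describe genomes that pass as enriched in predicted motifs, without implying folding or selection. For selection, you would need orthologous alignments from close relatives showing that guanine runs in motifs stay intact more often than neighboring runs. For genomes that pass only the baseline, say that the surrounding sequence shares the excess, which leaves function open.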